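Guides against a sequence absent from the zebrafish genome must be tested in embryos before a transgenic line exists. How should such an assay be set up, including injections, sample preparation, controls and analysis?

Supply the target on a plasmid and measure indels by amplicon sequencing of nuclear DNA. Ideally use a Tol2 construct, since integrated copies better resemble the future transgene. Inject one-cell embryos with 10 to 20 pg of plasmid and 25 pg of transposase mRNA, followed by 1 nl of about 3 to 5 µM Cas9 and guide complex. Separate needles prevent cutting in the mix.

Include plasmid plus Cas9 without guide to measure background, uninjected embryos to reveal contamination, and a tyr guide to confirm delivery. If possible, put a validated zebrafish target site in the plasmid as a benchmark, expecting somewhat less editing than at its genomic copy.

At 24 hours, dechorionate and rinse three pools of 20 embryos per guide. Isolate nuclei, because cytoplasmic plasmid probably escapes editing and dilutes the signal. Homogenise in ice-cold isotonic buffer, pellet at 10,000 × g, then spin twice through 1 M sucrose at 5,000 × g, for 8 minutes each. The gain is uncertain, so check one supernatant too. Digest the nuclei with proteinase K and heat-inactivate. Amplify 200 to 280 bp around the cut with a proofreading polymerase, working well away from plasmid stocks.

Obtain at least 10,000 reads per pool, score indels at the cut with CRISPResso2, and repeat with a second clutch. Use the results as a ranking, because free plasmid distorts absolute efficiency. If signals are weak, use less plasmid or digest the purified DNA with DpnI, which removes unreplicated bacterial plasmid provided the amplicon contains a site. Confirm the best two guides once the line exists.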